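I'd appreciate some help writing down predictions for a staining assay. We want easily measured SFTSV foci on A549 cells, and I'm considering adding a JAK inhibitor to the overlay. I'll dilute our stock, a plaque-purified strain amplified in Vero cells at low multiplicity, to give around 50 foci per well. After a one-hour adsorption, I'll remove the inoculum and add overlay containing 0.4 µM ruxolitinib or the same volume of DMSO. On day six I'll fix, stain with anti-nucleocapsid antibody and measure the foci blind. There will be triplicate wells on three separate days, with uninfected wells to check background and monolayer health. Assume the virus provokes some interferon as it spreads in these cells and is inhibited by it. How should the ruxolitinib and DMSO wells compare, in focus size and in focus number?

I find it easiest to separate what starts a focus from what makes it grow. Number depends mainly on how many infectious particles establish infection during adsorption, and both sets of wells are identical then. Size depends on later rounds of spread, when interferon from infected cells can protect their neighbours. Ruxolitinib blocks JAK1 and JAK2, so those neighbours should remain permissive even though interferon is still made.

I wonder whether defective interfering particles could be supplying the interferon stimulus. To dominate, they would have to reach a substantial share of the foci or prime much of the monolayer. Plaque purification and low-multiplicity amplification keep them scarce, and with about 50 infectious units among roughly a hundred thousand cells or more, coinfection should be rare. I would not expect them to alter the comparison.

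I also ask whether 0.4 µM will suffice for six days. That concentration is in the range that substantially inhibits interferon signalling in cells, and the compound is reasonably stable in culture. Partial inhibition or some late loss would shrink the difference, but would not undo the extra spread already achieved.

Counting could shift a little, too. Some infections in DMSO may stall below the size I would score, and become visible with the drug, while very large foci could merge. At 50 per well, these should be secondary effects provided the foci remain separate.

My prediction is clearly larger, more easily measured foci with ruxolitinib, and about the same number in both conditions, near 50 per well. A modest increase in count would be consistent with better detection of small foci. I cannot predict the fold change in size from these facts, and if the treated foci run together by day six, I would fix both conditions a day or two earlier.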